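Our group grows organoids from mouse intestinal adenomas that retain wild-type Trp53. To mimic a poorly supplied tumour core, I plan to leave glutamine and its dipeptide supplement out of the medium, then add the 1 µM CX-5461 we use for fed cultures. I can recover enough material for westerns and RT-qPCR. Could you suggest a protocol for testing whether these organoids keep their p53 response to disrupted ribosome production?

Build the protocol around a dose series in the glutamine-free organoids. Deprived cells can continue producing uL5 and uL18 yet show no p53 response to 1 µM, a dose that may not even reduce their pre-rRNA. You could therefore report a lost checkpoint without having challenged it. Going to about 10 µM can reinstate both changes. That guidance comes from colorectal cancer cell cultures and needs checking in organoids.

1. Wash the domes well and hold them for about 16 hours in medium with or without 4 mM glutamine. Keep glucose, other amino acids and growth supplements constant, because complete starvation can prevent p53 induction even when pre-rRNA drops.

2. Apply vehicle or 1, 3 or 10 µM CX-5461 in each medium for eight hours, and harvest without refeeding. If deprived material runs short, keep vehicle and 10 µM.

3. Run the p53 western alongside RT-qPCR with mouse 5′ external transcribed spacer primers. Compare each sample with vehicle in the same medium. Your working dose is the smallest that both depletes precursor and elevates p53.

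4. Where both stay level, question the dose first. Pursue a checkpoint defect only where precursor declines and p53 does not respond. A well given the MDM2 inhibitor nutlin-3a should accumulate p53 even without glutamine.

5. Verify that transcription slows using a 5-ethynyl uridine pulse, as precursor levels also depend on turnover. If the assays disagree, stop transcription with 20 µM actinomycin D and collect samples across one hour. Plot the natural logarithm of abundance against time, then divide ln(2) by the magnitude of the slope to get the half-life.

6. Allow for the drug's action on topoisomerase II. Probe γH2AX, test whether the response needs uL5/uL18 by knocking them down, and titrate BMH-21 independently for comparison.

Success in organoids would not establish a dose for mice, where even high doses may leave tumour p53 uninduced.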